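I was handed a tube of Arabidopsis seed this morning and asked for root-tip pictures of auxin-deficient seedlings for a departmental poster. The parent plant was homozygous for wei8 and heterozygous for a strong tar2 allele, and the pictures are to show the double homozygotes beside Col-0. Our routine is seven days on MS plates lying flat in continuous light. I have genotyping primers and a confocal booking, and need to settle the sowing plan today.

My first thought is to use our routine plates and pick out the seedlings with stunted roots. Is there any reason that would fail?

It could if I were after a weak defect. The wei8 single mutant can pass for wild type on flat plates in the light. To expose it, I would stand the plates up for three dark days and four light days, then check its root direction and meristems.

But these pictures are of wei8 tar2 double homozygotes. With both genes disrupted, the auxin shortage is severe, and the root meristem degenerates under ordinary conditions. There is nothing hidden to bring out. Making the single-mutant siblings sicker would only make the doubles harder to pick.

So I will use the routine. About a quarter of the seed should be doubly homozygous, and I will sow generously, with Col-0 alongside. On day seven I will choose the short-rooted seedlings, stain them with propidium iodide, image their tips and genotype them afterward. The caption will state the growth conditions.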